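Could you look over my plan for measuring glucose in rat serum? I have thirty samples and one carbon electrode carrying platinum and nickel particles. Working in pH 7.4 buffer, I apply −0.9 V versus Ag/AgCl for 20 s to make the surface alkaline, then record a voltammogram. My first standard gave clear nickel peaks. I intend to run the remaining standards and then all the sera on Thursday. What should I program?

Add 60 s at −0.2 V after every scan. Otherwise, the response will fade and your later sera will read low.

Without stirring, apply your pulse, immediately sweep from 0 to +0.8 V and back at 50 mV/s, hold at −0.2 V in that same liquid, and then change samples. Run five such cycles in fresh buffer before calibrating, and dilute the sera fivefold.

Your platinum mainly supplies hydroxide, while nickel oxidizes the glucose. The product probably lingers as gluconate, an anion that binds oxidized nickel and comes off at mildly negative potentials. Cleaning oxidatively, as you would for poisoned platinum, is therefore a poor choice: even 0 to +0.2 V worsens reuse. Your −0.9 V pulse does not stop the decline either, so the gentle hold must precede the next pulse.

These settings have had little optimization. Before Thursday, repeat your top standard on separate electrodes, if you can prepare spares, with no hold and with holds near −0.2 V. Keep whichever setting gives the steadiest raw currents, then confirm that blanks return to baseline and spikes are recovered.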